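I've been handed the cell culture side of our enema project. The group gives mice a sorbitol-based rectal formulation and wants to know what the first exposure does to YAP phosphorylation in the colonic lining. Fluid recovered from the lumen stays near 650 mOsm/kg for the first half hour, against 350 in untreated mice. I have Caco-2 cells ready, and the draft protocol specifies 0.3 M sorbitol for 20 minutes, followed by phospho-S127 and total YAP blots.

A hasty experiment with a borrowed dose could get the direction of the YAP response wrong if the tissue experienced only a mild rise. That is the concern in colon regenerating after DSS, where the increase is about 100 mOsm/kg. The matching 0.1 M sorbitol can lower YAP phosphorylation through OXSR1 and induce target genes, while 0.2 M or more pushes phosphorylation up.

My subtraction gives 650 − 350 = 300 mOsm/kg, or about 0.3 M sorbitol. These mice really do experience strong stress, with the same solute and for at least as long as my treatment. The draft is appropriate, and I'll follow it.

I'll replace the medium with warm medium containing 0.3 M sorbitol, change controls into plain medium, and lyse both after 20 minutes. I expect LATS activation to increase the ratio of phospho-S127 to total YAP. I'll report that as phosphorylation, since NLK can still send YAP briefly into the nucleus under strong stress. Findings differ among laboratories, so I'll confirm the direction across separate passages.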